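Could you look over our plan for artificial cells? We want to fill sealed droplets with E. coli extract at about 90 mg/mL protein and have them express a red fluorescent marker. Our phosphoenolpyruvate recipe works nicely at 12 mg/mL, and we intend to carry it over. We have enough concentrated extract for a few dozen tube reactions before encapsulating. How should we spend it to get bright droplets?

Spend it on a nucleoside triphosphate (NTP) titration at 90 mg/mL. Concentrated extract needs more NTPs, so your present recipe could lose most of its yield, and magnesium alone is unlikely to rescue it. Taking 1× as 1 mM each ATP and GTP plus 0.67 mM each CTP and UTP, test 1×, 2× and 3×, continuing toward 6× while yield rises. Retune magnesium afterward. Run 12 mg/mL alongside, but never choose the dose there, because high NTPs inhibit dilute reactions. Your marker and droplets may behave differently, so confirm the winner after encapsulation.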